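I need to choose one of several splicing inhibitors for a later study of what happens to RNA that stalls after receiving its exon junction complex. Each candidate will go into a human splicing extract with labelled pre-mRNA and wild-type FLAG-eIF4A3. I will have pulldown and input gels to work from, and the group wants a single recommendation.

Most people would wash gently and pick the strongest band. But eIF4A3 then recovers stalled RNA even without a deposition site, so I could choose the wrong compound. My bet is that spliceosomal proteins hold it there.

Deposited complexes survive 1% Empigen BB, and that looser signal doesn't. I'll include it in binding and every wash, skip UV, and check each inhibitor against a 15-nucleotide first-exon control. I'll recommend the compound with the best Empigen-resistant recovery of stalled RNA relative to input, provided its short control is blank.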